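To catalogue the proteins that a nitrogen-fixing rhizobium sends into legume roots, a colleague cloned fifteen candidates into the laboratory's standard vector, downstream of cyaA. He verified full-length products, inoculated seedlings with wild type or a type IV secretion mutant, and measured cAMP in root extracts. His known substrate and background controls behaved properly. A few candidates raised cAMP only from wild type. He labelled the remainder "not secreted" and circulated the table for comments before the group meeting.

Every construct from that vector carries the reporter at the candidate's N-terminus. This suits the typical C-terminal type IV signal, yet some substrates are efficiently delivered only when CyaA follows them. Full-length expression does not exclude that possibility, and the known substrate validates the layout only for itself. His positives stand, but the remaining entries should read "inconclusive".

He should reclone those candidates upstream of cyaA, keeping the promoter and backbone and placing a stop codon only at the fusion's end. After confirming expression, he should repeat the wild-type and mutant inoculations with uninoculated, reporter-only and known-substrate controls. Each orientation gets its own verdict, since averaging could bury a real signal. One that reproducibly exceeds background and clearly falls in the mutant supports delivery. Two expressed negatives with working controls justify "translocation not detected", with orientations and harvest times stated.

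Evidence for this effect is thin, and it does not tell us how often rhizobial proteins are missed. His paired constructs will check that for this set. Future screens should budget both fusions from the start.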